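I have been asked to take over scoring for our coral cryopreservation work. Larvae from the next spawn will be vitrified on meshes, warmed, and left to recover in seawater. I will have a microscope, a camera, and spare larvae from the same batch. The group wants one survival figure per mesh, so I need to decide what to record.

Ordinarily I would divide swimmers by larvae loaded, but that treats every swimmer as a whole original animal. Vitrified larvae can apparently break into pieces that look and swim normally, which could exaggerate whole-larva equivalents two or three times over. I can't rely on noticing, because losing two thirds of the volume takes only about 30% off the length. Size measurements are my priority.

Before cooling, I'll count each mesh's load, N. I'll keep untreated and cryoprotectant-only siblings and measure them at the same age, since development changes volume.

I'll film 24 hours after warming, as early movers may die overnight. My count, S, will include only normally shaped bodies swimming forward. Spinners, stationary bodies, and irregular scraps are out.

Next I'll photograph about 100 swimmers per group with a stage micrometer, without favoring large ones. Each goes in at most 1 µl of seawater, in a 2 mm hole punched through two layers of electrical tape on a slide. I must flatten the meniscus so it doesn't magnify. A fitted ellipse gives me the half-length b and half-width c, and V = (4/3)πb²c.

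Then I'll compare histograms and medians. A big drop suggests splitting, unless the cryoprotectant-only group shrank similarly. Finding more bodies than I loaded would strengthen the case, but finding fewer won't clear it, because deaths can hide extra pieces.

I'll hand over 100 × S/N with the treated-to-control median volume ratio. If sizes have shifted, I'll call it swimmer yield, an upper bound on whole-larva survival.

I can also try two unvalidated checks. One is recounting above the controls' fifth volume percentile, then varying that cutoff, since natural sizes vary too widely for a clean division. The other is multiplying yield by the ratio of mean volumes to estimate swimming tissue recovery.

The evidence for splitting is thin, so our species may differ. Small swimmers might still settle, but I would have to test that separately.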